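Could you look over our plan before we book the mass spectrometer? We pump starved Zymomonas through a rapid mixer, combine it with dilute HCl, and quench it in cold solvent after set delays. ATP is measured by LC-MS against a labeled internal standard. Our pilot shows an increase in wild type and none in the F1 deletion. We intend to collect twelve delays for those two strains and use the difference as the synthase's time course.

Spend some of those injections on an FO deletion and on glucose runs for all three strains, even if that means fewer delays. LC-MS measures the ATP pool accurately, but cannot tell you why it failed to rise. Your starved F1 deletion may have lost substrate-level ATP production along with the synthase. An FO deletion that remains metabolically fit can still respond to acid, and your design would assign that portion to the synthase.

1. Establish that both deletions are free of wild-type alleles, which can persist in this polyploid organism. Culture all strains close to pH 6 under identical aeration to accommodate the mutants' oxygen requirement and acid sensitivity.
2. Hold the cells at 30 °C for about three hours in 100 mM potassium phosphate, pH 6.9, supplemented with 2 mM magnesium sulfate.
3. Load them in 10 mM phosphate. Mix each batch in parallel runs with HCl titrated to give a 3.5-unit fall, with mock solution, and with glucose at 5 mM final. Include delays long enough for wild type to respond clearly to glucose.
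4. Convert peak ratios to ATP per biomass, and show fold changes too. At every delay, compute R = (treated ATP − starting ATP) − (mock ATP − mock starting ATP).
5. Analyze the glucose samples before anything else. If a mutant's response is much smaller than wild type's, its flat acid curve is inconclusive and must not be subtracted.
6. Where the glucose response is normal, plot R(wild type) − R(mutant) for acid as a provisional synthase-dependent curve. Show the mutant's residual separately, with its source marked unknown. Should neither mutant pass, withhold the synthase curve.

Back this up with ATP hydrolysis assays on washed membranes from each strain, plus wild type after 30 minutes in 100 µM DCCD. Substantial activity may remain without FO, but that is no proof of ATP synthesis.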